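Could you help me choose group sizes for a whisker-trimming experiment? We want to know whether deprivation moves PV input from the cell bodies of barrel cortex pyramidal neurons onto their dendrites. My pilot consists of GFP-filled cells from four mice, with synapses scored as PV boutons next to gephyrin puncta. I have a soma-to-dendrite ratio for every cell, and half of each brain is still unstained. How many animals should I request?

Most people would feed the pilot's mean and variance into a power calculation. Fix the measurement first. Gephyrin misses around a fifth to a third of somatic PV synapses and about a tenth of dendritic ones, which depresses your ratio. If trimming alters gephyrin, it could also mimic redistribution, however many animals you use.

1. Stain the remaining tissue for PV, VGAT and GABA-A receptor α1.
2. Accept touching PV/VGAT boutons within 0.15 µm, edge to edge in 3D, of an α1 punctum on the GFP cell's surface, regardless of gephyrin.
3. Threshold against background, try several settings, and retain both total and confirmed contacts.
4. Subtract chance matches, estimated by displacing the α1 image.
5. Divide by detection rates measured separately for soma and dendrites, preferably against electron microscopy. Repeat this calibration in trimmed animals.

That calibration matters because α1's completeness is unmeasured, and the gephyrin figures come from limited material. Then calculate group sizes from the between-mouse variance of the corrected ratios and the smallest shift you care about.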